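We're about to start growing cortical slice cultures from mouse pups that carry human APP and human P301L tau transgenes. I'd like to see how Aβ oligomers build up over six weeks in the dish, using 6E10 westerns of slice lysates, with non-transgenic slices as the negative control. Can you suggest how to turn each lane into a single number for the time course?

Sum individually measured bands, skipping full-length APP and anything around 55 kDa. Human-tau PS19 mice show a 55 kDa band in hippocampal 6E10 blots without having any human APP. Your slices may do the same, and non-transgenic cultures could miss it. The source is unproven: most likely 6E10 reacts with tau, though the secondary may detect mouse IgG. Should that band become important, blot matched tau-only slices, include a secondary-only membrane, and verify it with an end-specific Aβ antibody. Until it is identified as Aβ, plot your time course without it.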